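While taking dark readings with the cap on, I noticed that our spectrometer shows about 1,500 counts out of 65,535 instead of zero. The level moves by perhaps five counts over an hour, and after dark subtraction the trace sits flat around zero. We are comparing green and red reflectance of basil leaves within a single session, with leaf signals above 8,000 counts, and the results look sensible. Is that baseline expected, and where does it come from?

Yes, that baseline is expected, and your spectrometer is behaving well. An offset of 1,500 counts is only about 2% of full scale, and a flat trace around zero after subtraction is just what you want.

The dark reading has three parts:

1. Most of it is usually an electronic offset, or bias, added deliberately before the signal is digitized. The converter cannot report negative numbers, so lifting the baseline keeps downward noise from being clipped at zero, which would distort weak signals.
2. Some is dark current, the charge generated by heat in the detector even without light. It grows with integration time and temperature, and is usually small at short exposures.
3. Read noise adds a little random scatter around that level. Subtraction doesn't remove it, but averaging scans reduces it. Small negative values in a corrected dark trace are therefore normal and should be left in.

Your drift is negligible for this comparison. Even if the 8,000 counts includes the baseline, you have 6,500 counts of real signal, so five counts is less than 0.1%. Differences between basil leaves, or from repositioning the same leaf, will be much larger.

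Carry on with your present routine. Let the lamp and instrument warm up for 15 to 30 minutes, keep the white reference peak at around 80% of full scale, and take a new dark and white whenever you change integration time. Reflectance is the leaf reading minus the dark, divided by the white reading minus the dark. Most software does this for you in reflectance mode, so there is no need to subtract again after exporting.

If you're curious about the split, take one capped reading at the shortest integration time and another at your usual setting. The first is almost entirely offset, and any increase is mostly dark current. Jot both down as a handy record of what normal looks like for your instrument.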